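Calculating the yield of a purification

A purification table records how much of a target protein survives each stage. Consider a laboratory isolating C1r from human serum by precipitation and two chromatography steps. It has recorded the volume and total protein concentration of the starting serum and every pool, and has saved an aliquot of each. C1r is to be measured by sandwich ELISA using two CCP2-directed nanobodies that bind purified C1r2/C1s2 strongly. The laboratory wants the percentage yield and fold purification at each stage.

Both quantities are calculated relative to the starting serum, where C1r is hardest to detect. There it belongs to the calcium-dependent C1 complex, whose assembly probably obscures the nanobody epitopes. An assay that misses C1r in serum but sees it after purification will inflate the yield, possibly far beyond 100%. Strong binding to tetramer does not establish access when C1q is present, and even hundredfold dilution may leave the protein undetected. The assay aliquots should therefore be treated with EDTA to separate the complex.

1. Prepare a single diluent of PBS, 0.05% Tween-20, 0.5% BSA and 5 mM EDTA, without added calcium. Each 100 mL requires 1 mL of 0.5 M EDTA.
2. Dilute the serum 1:100 in it, and make serial dilutions of serum and pools to reach the working range.
3. Dilute purified C1r in it for calibration. A tetramer calibrator contains 0.52 µg of C1r per microgram.
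4. Incubate in capture wells for two hours at 37 °C, then wash and detect. On the first occasion, compare direct loading with an hour of pretreatment in EDTA at 4 °C, which may prove unnecessary.
5. Multiply each interpolated concentration by its dilution factor and the pool volume to obtain C1r mass.
6. Calculate percentage yield as 100 × pool C1r mass / starting C1r mass. For fold purification, divide the pool's ratio of C1r to total protein by the same ratio in serum.

Experience with this treatment is slight, and restored detection does not guarantee full recovery. The starting value therefore deserves its own controls. EDTA should raise the serum signal while leaving that of purified C1r unchanged, and a higher dose should bring no further increase. Corrected dilutions should agree with each other and with matched EDTA plasma, while C1s and C1r-depleted serum should resemble the blank. A well-recovered spike cannot replace these controls, because it does not show that the serum's own C1r has been released.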